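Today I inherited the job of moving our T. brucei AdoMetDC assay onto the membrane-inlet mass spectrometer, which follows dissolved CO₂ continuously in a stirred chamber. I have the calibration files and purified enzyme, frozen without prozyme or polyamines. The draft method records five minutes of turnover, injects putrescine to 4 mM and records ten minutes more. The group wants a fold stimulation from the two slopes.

I need the second slope to represent fully activated enzyme, and I doubt it will. The chamber mixes in seconds, but this protein reportedly reaches its full putrescine response after about two hours at 37°C. Even the end of that trace could give too low a rate. Simply recording for hours would add the complications of substrate use and product buildup.

I will use separate runs instead. One capped aliquot gets 4 mM putrescine, its partner gets buffer, and both spend two hours at 37°C without substrate. I will stagger them so that their waits match. Each then goes into the warm chamber, and a small substrate injection starts the trace, with putrescine held constant. My answer is the stimulated slope over the basal slope, after subtracting background drift.

That duration is a working figure, so I will also try waits of 0, 30, 60 and 180 minutes. I expect the buffer aliquots to keep their activity. If they fade, my ratio will be inflated and I will need a shorter wait.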